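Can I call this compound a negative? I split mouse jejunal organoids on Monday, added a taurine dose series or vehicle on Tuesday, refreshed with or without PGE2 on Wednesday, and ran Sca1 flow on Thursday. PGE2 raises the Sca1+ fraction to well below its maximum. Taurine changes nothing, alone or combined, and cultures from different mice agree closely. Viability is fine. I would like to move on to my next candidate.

Yes. The result to distrust is a negative from organoids first dosed after about three days in culture. By then their spontaneous YAP activity is fading, so a compound that prolongs it can look inert even though PGE2 still works. Your taurine went in one day after splitting, while that activity is normally present, so this concern does not apply. Analyze as usual: for each mouse, subtract taurine's effect without PGE2 from its effect with PGE2. If those differences cluster near zero, report no enhancement at the tested doses and move on.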